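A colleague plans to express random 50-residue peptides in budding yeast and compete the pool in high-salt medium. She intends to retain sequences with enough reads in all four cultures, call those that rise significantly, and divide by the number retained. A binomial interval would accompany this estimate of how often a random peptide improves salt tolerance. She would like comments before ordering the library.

The plan needs a clustering step ahead of the statistics. In E. coli libraries, near-identical relatives can pass read filters, recur in all replicates and form a family holding about a fifth of retained sequences. How common that is in yeast is unknown, but grouping sequences costs little. Relatives with similar fitness would distort her percentage and overstate its precision. She should use single-linkage clustering on mismatch counts, choosing a cutoff between 6 and 29 where membership holds steady. She should then score each family by its most precisely measured member and base both rate and interval on family counts.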